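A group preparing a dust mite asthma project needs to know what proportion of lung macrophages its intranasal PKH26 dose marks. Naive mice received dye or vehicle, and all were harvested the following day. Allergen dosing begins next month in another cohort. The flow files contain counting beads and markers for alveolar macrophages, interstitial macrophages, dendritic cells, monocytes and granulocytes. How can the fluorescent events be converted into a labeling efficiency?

Start with the ways a cell can appear positive. It may have taken up the instilled dye, it may be autofluorescent, or it may have acquired dye later from another cell. The third route matters during allergen challenges, when dendritic cells can become temporarily positive, possibly through engulfment, and contaminate macrophage gates. Such experiments need a specificity check during the challenges. These mice were harvested a day after labeling without ever receiving allergen, so the ordinary single-harvest calculation applies.

1. Define each population among live single cells using its markers, without reference to PKH26. Selecting on dye would remove unlabeled cells from the denominator.

2. Set a threshold for each population using the vehicle mice, since autofluorescence differs between cell types. Call the fraction of vehicle cells above that threshold b.

3. In each dyed mouse, count all N cells in the gate and the P cells above threshold. The observed labeled fraction is f = P/N.

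4. Let e be the fraction that is detectably labeled. These cells contribute eN positive events, while the remainder contribute b(1 − e)N through background. Thus f = e + b(1 − e), which rearranges to e = (f − b)/(1 − b). When b is tiny, e is effectively f.

5. Calculate e separately for alveolar and interstitial macrophages. Intranasal dye can mark cells in both gates, and neither needs to reach 100%. Siglec-F helps keep alveolar cells out of the interstitial gate.

6. Apply the same calculation to the other leukocytes as the routine specificity check, and use the beads to convert positive events into cell numbers.

7. Report the mean and spread across mice, treating each animal as one replicate.

The result is the starting efficiency for this dose. The existing files are sufficient to estimate it, and no additional harvest is needed.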